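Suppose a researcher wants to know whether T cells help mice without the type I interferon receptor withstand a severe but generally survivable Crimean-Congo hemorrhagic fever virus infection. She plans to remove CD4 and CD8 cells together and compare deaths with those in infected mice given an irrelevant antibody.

**Would similar survival show that T cells are dispensable?**

No. For one or more isolates, losing either subset kills most such mice, whereas losing both is less lethal. A nonsignificant difference also does not demonstrate equal survival.

**What should she run?**

She needs isotype, anti-CD4, anti-CD8 and combined groups from the beginning, alike in sex, cohort and total antibody. She can give 200 µg of depleting antibody intraperitoneally on days −2, +3, +10 and +17, confirming selectivity in liver on day 8. Besides counting deaths, she should weigh daily and measure survivors' tissue viral RNA near day 21, because these readouts reveal harm from double depletion.

**How should she decide?**

The pattern is not uniform across labs, so her own groups must settle it. If a single depletion is worse than the combination, she replicates it and compares each subset with isotype. If not, she examines the single groups for dominance or compensation. Until confidence intervals exclude worthwhile effects on survival, weight and clearance, she keeps studying T cells.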